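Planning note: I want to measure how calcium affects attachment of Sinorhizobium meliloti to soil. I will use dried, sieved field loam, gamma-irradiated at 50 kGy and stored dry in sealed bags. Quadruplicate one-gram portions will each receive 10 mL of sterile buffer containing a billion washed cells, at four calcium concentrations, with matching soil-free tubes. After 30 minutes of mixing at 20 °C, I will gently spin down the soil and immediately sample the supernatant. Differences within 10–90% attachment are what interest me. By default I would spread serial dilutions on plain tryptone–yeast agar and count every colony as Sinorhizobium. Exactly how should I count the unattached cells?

Let's start with what reaches the plate. We add a billion cells in 10 mL, so 10–90% attachment leaves between 90 million and 10 million per mL in the supernatant.

Could soil organisms pass for Sinorhizobium on nonselective agar? Untreated loam might hold ten to a hundred million culturable cells per gram, which would matter. But 50 kGy normally sterilizes soil or comes very close, and dry storage prevents regrowth. Even if we generously allow a thousand survivors per gram and release them all, we get 100 per mL, a hundred thousand times below our smallest signal. Antibiotics or colony identification would gain us nothing.

Could our own cells change in number? Irradiated soil releases nutrients on wetting, but Sinorhizobium takes several hours to double at 20 °C. Thirty minutes allows perhaps 10% growth with no lag, probably much less for washed cells, and similarly across treatments. Substantial killing that quickly in buffered, tenfold-diluted loam is also unlikely.

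Then we have the spin. A single cell settles at roughly 0.1 micrometres per second under gravity, so two minutes at 200 g moves it only a few millimetres in a column several centimetres deep. Calcium could promote clumping or sticking to the tube, both of which lower colony counts, but our soil-free tubes at each concentration provide the baseline for those losses. Counting a few hundred colonies per tube gives about 5–10% sampling error, reasonable with four replicates over this range.

There is little risk of a misleading count, so we go ahead with ordinary tryptone–yeast agar and count every colony as Sinorhizobium. We sample at a consistent depth, vortex, dilute tenfold in series, and spread 100 µL of the 10⁻⁴ and 10⁻⁵ dilutions in triplicate, expecting 100–900 and 10–90 colonies respectively. After about three days at 28–30 °C, we count plates with roughly 30–300 colonies and calculate attachment as one minus the ratio of the soil supernatant's titre to that of its calcium-matched soil-free control.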